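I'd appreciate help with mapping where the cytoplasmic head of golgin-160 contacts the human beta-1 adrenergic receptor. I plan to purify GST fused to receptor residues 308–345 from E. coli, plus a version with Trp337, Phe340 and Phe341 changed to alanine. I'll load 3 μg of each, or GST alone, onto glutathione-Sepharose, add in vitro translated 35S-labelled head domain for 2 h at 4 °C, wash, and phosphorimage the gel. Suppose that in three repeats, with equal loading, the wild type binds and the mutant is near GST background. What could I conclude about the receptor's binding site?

Let's draw these residues on the receptor first. The third cytoplasmic loop runs into transmembrane helix 6 at around residue 320, so much of our fragment normally sits in the membrane. Trp337 belongs to the conserved CWxP motif, and Phe340 and Phe341 line the ligand-binding pocket towards the extracellular side. A cytoplasmic golgin head cannot reach them in the folded receptor.

Now we can ask what each step does to this piece. Expression in E. coli removes the neighbouring helices and the normal bilayer. GST keeps the fusion soluble, but also dimerises and displays a greasy segment in water, and the beads concentrate it into a sticky surface. The translation mix supplies chaperones and incompletely folded products that favour such surfaces. Cold incubation and washing won't restore the native structure, and any detergent would only partly mask it. The radiolabel does little beyond reporting whatever sticks.

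Could unnatural exposure account for the whole result? It easily could, because replacing three large aromatics with alanines removes much of that sticky surface. GST alone lacks the segment, so it cannot control for this, and equal loading doesn't help. We could imagine the substitutions indirectly disturbing a real site nearby, but that still wouldn't make them contact residues.

So we could conclude only that the isolated fragment needs these aromatics to pull down the head domain, most likely through artificial hydrophobic binding. We would not have located the receptor's binding site. We should instead use the cytoplasmic loop, roughly 249–325, map with truncations and substitutions in exposed residues such as the basic 308–310 cluster, and confirm those in full-length receptor. An unrelated transmembrane segment fused to GST and an unrelated labelled prey would test the stickiness directly.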